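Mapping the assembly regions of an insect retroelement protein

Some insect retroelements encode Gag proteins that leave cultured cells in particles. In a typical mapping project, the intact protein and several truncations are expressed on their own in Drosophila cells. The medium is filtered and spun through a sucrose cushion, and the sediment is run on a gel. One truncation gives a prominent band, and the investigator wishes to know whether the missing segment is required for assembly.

Even an intense band cannot answer this question, because Gag that forms no particles may still sediment, probably with shed membrane. Before declaring the segment dispensable, fix producer cells at harvest and examine thin sections by electron microscopy, alongside intact-protein and empty-vector controls. Shells resembling those of the intact protein support assembly. Dense membrane patches alone suggest a defect, and the pellet should then be imaged too. How often bands mislead is unknown. Without images, report only that the truncation is released in pelletable form, leaving particle formation open.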